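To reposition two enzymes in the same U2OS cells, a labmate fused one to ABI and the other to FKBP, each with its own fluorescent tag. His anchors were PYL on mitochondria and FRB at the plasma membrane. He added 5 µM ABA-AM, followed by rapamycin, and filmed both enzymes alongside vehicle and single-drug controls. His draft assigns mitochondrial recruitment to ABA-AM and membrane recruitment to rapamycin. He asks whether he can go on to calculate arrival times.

He can go ahead with those assignments. The point to check in a two-drug experiment is whether one receptor was engineered from a receptor for the other drug. Had his membrane anchor been PYR^Mandi, a modified abscisic acid receptor, 5 µM ABA-AM could have drawn some ABI there even with PYL present. He would then have needed to titrate downward.

His membrane system is FKBP–FRB, which is unrelated to the abscisic acid receptors and shares no binding partner with PYL. There is no inherited ABA response to suppress, so his dose can stand.

For each enzyme, he should subtract background and calculate the ratio of destination intensity to cytosolic intensity in every frame. He should then scale each trace as (ratio − baseline)/(plateau − baseline) and record how long it takes to reach 0.5 after the relevant addition. His existing controls will show any drift or general drug effects. The half-times can be summarized by independent experiment and reported with the concentrations used.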